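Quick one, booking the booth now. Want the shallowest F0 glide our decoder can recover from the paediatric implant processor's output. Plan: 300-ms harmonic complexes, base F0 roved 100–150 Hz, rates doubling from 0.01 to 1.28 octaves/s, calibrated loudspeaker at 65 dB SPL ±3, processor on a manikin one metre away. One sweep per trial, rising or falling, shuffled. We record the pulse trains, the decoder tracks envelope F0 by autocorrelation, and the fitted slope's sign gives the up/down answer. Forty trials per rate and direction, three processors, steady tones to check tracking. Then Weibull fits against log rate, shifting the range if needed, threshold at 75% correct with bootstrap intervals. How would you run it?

The first thing I want to know is how small these glides are. At 0.01 octaves per second, a 300-ms tone near 125 Hz moves by roughly a quarter of a hertz, while the fastest moves by roughly 30 to 40 Hz. That should span guessing to easy recovery, and you can shift the range if it does not.

Following one sound through, I see it cross a metre of booth and meet the manikin. Reflections can alter harmonic phases and so change envelope depth, but the direct sound should dominate at that distance. The processor then meets a sudden onset after silence, and its gain control may still be settling during the sweep. That mainly changes envelope amplitude, leaving the repetition period largely intact. Any false slope from settling should also appear in the steady tones. Slower adaptation could carry over between trials, but shuffling prevents it from consistently favouring one direction.

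Next, the envelope is sampled by pulses. At typical stimulation rates, 100 to 150 Hz modulation should survive, although coarse timing may obscure the smallest changes. That limit belongs to the processor and decoder together, which is what you want to measure.

Could the decoder succeed without tracking the glide? Mean pitch or loudness might help a listener or trained classifier, but your answer comes only from a fitted slope's sign, and both F0 and level vary. With equal numbers of rising and falling sweeps, always guessing one direction earns 50%, so 75% is a sensible threshold.

I would book the booth and run it as planned. I am fairly confident that the risk of a misleading threshold is low for this decoder, these processor settings and these 300-ms sounds.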